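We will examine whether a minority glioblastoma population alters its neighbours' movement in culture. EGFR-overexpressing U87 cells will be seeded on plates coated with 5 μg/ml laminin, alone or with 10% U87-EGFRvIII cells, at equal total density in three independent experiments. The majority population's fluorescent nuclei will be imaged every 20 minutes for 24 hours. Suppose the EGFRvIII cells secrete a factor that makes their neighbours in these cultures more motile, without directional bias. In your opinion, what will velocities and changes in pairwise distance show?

The detail that stands out is the substrate. Laminin-coated plates are flat and far stiffer than brain, and both stiffness and geometry influence how glioma cells spread and crawl. Could the surface itself generate the difference in scattering? To do so, it would have to differ between conditions, yet both use the same plates, coating and total density, and the same EGFR-overexpressing population is tracked in each. The surface sets a shared baseline, and what changes is the presence of the EGFRvIII cells. The effect might have a different size in a soft matrix, but the question concerns these cultures, where the factor is taken to be active. The substrate therefore does not alter the prediction.

The sampling suits the measurement. At rough speeds of a few tens of micrometres per hour, a nucleus moves about its own diameter or less in 20 minutes, so it can be followed through the 72 intervals. Because only the majority population is scored, fast EGFRvIII cells cannot themselves inflate the average.

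The labelled cells should show higher velocity magnitudes in co-culture than alone. Their mean velocity vector should remain near zero in both conditions, because movements in different directions cancel.

Pairwise distances should also change more in co-culture. Some pairs will approach and others separate, so the distribution of signed changes will broaden, and the mean absolute or squared change over a given interval will rise. For initially distant pairs, the signed mean will stay close to zero. Initially close neighbours will tend to drift apart, and will do so sooner in co-culture, as random movement produces dispersal without any repulsion.

Compared across the three independent experiments, the cultures containing 10% EGFRvIII cells should show a majority population that moves faster and scatters more, with no preferred direction.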